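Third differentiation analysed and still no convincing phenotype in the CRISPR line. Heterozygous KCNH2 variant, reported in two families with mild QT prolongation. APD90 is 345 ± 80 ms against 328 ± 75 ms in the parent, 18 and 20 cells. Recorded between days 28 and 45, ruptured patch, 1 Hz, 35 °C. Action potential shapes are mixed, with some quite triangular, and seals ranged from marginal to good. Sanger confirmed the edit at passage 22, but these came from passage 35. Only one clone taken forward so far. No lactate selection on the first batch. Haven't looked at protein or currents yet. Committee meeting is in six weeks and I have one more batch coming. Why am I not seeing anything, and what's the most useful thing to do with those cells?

Most likely, a small effect is buried in the scatter. Your 17 ms difference has a 95% confidence interval of roughly -35 to +70 ms, assuming those are SDs, so a mild phenotype is entirely possible. Detecting even 30 ms would take over 100 cells per line. I'd use the next batch to measure IKr directly.

These are the explanations I'd consider, likeliest first:

1. Cell and recording variability are swamping the effect. Use lactate-selected cells within a window such as days 35 to 40, alternate lines daily, and require gigaohm seals, since leak distorts these small cells' action potentials.
2. The variant is mild enough that other currents compensate. Reduced IKr with a normal baseline APD would support this, and a drug challenge may expose it.
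3. The culture has changed, or the clone is unrepresentative. Resequencing is quick, and passage 22 stock is your fallback.
4. Pacing may be hiding part of the difference, if your cells beat spontaneously. Faster hERG deactivation can make spontaneous beats start more depolarised and last longer, and a stimulus pre-empts that drift. How much this matters is uncertain, so check any unpaced traces for APD90, take-off potential and upstroke velocity at similar cycle lengths. In future, record a minute or two without holding current before pacing.

For the six weeks, I'd work in this order:

1. Resequence the current cells this week, and start recovering a second clone if you have one.
2. Record IKr as the current sensitive to 1 µM E-4031, with 5 µM nifedipine present. Hold at -40 mV, step from -30 to +40 mV for 3 seconds, and measure tails back at -40 mV. Aim for 15 to 20 cells per line, blinded, comparing density, activation and deactivation, since gating can change even when density is normal.
3. If you have MEA or optical mapping access, reserve six to eight monolayers per line, which average out cellular variation. Record spontaneous beating, pace at 1 Hz, then add dofetilide at 1, 3, 10 and 30 nM.
4. Freeze pellets for a hERG blot. Less mature 155 kDa protein relative to the 135 kDa band suggests defective trafficking.

If native IKr is too small to measure reliably, express wild type, variant and a 1:1 mix in HEK293 cells. Order the plasmids now. Tell the committee that the APD data are inconclusive, and present the currents as preliminary, given one batch and one clone.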